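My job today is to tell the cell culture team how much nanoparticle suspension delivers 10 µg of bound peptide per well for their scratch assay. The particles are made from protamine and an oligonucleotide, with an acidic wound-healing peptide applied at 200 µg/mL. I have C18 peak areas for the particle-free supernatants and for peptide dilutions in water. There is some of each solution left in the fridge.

The volume is 10 µg divided by (applied − free concentration), so everything hangs on the free value. I don't yet trust those water standards. Acidic peptide injected without protamine can partly remain in the system and bleed into the next run, despite a strong gradient. Supposing free peptide is really 150 µg/mL, a 10% loss confined to standards would give about 167, and I'd prescribe half again too much suspension.

I'll rerun both sets with 75 µg/mL added protamine, pipetting 10 µL of a 1.5 mg/mL solution into 190 µL of each. The curve needs at least four levels, prepared twice and labelled by concentration before spiking.

Since the backing amounts to qualitative observations of one peptide on one HPLC, no volume goes out until I've checked ours. A protamine-only blank will follow the highest standard in both its plain and spiked forms. Lingering peptide after the latter, or areas still climbing with more protamine, calls for a bigger spike. Vials must stay clear, peaks must separate, and peptide added to supernatant must be recovered.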